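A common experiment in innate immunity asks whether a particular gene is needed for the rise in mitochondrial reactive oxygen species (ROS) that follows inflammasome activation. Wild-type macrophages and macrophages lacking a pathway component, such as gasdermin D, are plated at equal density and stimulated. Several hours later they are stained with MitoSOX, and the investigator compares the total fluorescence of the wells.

Equal seeding does not ensure equal numbers at reading. Pyroptotic rupture removes wild-type cells from the measurement while sparing knockouts, so a direct comparison can conceal greater wild-type ROS. Glycine is useful here because it suppresses rupture yet allows gasdermin D pores to act.

Divide the resting and stimulated wells of each genotype into two sets. Give one set 5 mM glycine an hour before stimulation, and include it in all later media, stains and buffers. Before staining, assay the supernatants for lactate dehydrogenase (LDH):

Percent release = 100 × (sample − unstimulated)/(fully lysed − unstimulated).

Interpret the fluorescence only when glycine has lowered wild-type release to roughly the knockout value. Otherwise, use a shorter or milder stimulus. Express blank-corrected readings relative to resting cells of matching genotype and glycine treatment. A wild-type excess that appears with glycine supports a contribution previously hidden by lysis.

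The approach has had little validation beyond infected mouse macrophages, so repeat the LDH check for each trigger. It does not correct for detachment or apoptosis.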